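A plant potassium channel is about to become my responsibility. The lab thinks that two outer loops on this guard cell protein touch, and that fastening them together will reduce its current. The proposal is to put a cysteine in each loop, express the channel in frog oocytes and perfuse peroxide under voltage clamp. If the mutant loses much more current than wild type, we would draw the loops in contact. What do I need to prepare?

The construct list has no channel with just one of the new cysteines. That matters because in mouse ENaC in oocytes, a single engineered cysteine can increase peroxide inhibition substantially, with no recovery in DTT. I have to treat the sensitivity of each plant channel cysteine as unknown, so extra loss in the double mutant would not yet mean that the loops touch.

I therefore need four constructs. After a steady baseline, each gets 0.045% peroxide for 3 minutes, a 1-minute wash and fresh 10 mM DTT for 2 minutes. I will compare after/before current ratios, using voltages and a leak correction suited to this channel.

Peroxide stays if neither single loses more than wild type. Extra loss that resists DTT in either one sends all four to fresh oocytes for 1 µM copper sulfate for 40 seconds, a wash and 1 minute of DTT. Those are ENaC conditions, so they are only my starting point. I will believe a link when the effect needs both cysteines, remains after washing and lifts with DTT.

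Today I will order primers for both single mutants, so that all four constructs go into the first round of injections.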